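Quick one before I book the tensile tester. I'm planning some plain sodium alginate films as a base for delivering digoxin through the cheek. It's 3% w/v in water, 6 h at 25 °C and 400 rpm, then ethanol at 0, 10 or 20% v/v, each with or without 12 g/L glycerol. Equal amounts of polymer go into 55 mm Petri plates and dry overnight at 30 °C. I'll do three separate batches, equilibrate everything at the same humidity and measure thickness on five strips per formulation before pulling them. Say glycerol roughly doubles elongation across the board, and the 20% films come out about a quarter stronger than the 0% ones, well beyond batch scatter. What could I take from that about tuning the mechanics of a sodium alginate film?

The first question is whether the ethanol-treated films would still be sodium alginate. Ethanol is a poor solvent for this polymer, so it reduces chain hydration and encourages association, which can thicken or gel the solution. Covalent change is another matter. Esterifying the carboxylates would require acid catalysis or an activating reagent, and appreciable chain cleavage would require much harsher conditions than near-neutral aqueous ethanol at 25 to 30 °C. Nothing has been added to displace sodium or crosslink the chains, and nearly all the ethanol leaves during drying. Chemical modification should therefore be far too slight to explain a 25% gain in strength.

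A second possibility is that the films merely differ in thickness or moisture. Equal polymer loading and measured thickness deal with the first, provided strength is expressed as force per cross-sectional area. To account for the result, an unnoticed thickness error would have to approach a quarter, consistently across batches. Common humidity conditioning deals with the second. Glycerol films will still hold different amounts of water, but that is part of how glycerol plasticises alginate, and at roughly 0.4 g per gram of polymer, doubled elongation is quite plausible.

The results would therefore support the straightforward conclusion that the mechanics of a sodium alginate film can be tuned through its casting mixture. Glycerol roughly doubles extensibility at every ethanol level tested, while casting from 20% ethanol raises tensile strength by about a quarter, giving two useful controls. Altered chain packing during drying is the likeliest explanation for the ethanol effect, although tensile data alone would not establish that mechanism. The 10% films will show whether the gain is gradual, and glycerol will probably cost some strength and stiffness. These conclusions apply to drug-free films at the chosen humidity, and the tester can be booked as planned.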